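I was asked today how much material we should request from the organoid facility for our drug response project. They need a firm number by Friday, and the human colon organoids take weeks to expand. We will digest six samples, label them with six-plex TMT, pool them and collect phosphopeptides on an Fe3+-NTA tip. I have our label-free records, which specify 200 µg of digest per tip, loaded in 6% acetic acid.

My first thought is to divide 200 µg by six, but that assumes tagged peptides bind as well as untagged ones. TMT phosphopeptides can end up in the flow-through at 6% acetic acid. I could order too little and lose the weaker sites while the surviving ratios looked perfectly normal.

So I will plan on loading in 0.5% acetic acid in water, around pH 3. That should help, but I have no dependable percentage to borrow, and the order needs one.

Tomorrow I will split some expendable labeled digest between the two buffers. For each buffer, one portion gets TMT-labeled phosphopeptide standards before the tip, and a matching portion gets them after elution. The before-to-after area ratio gives me absolute recovery. I will do the same with unlabeled standards and digest under our old conditions.

My pooled requirement is then 200 µg × unlabeled recovery ÷ labeled recovery, using the value for the buffer I adopt. Each sample must supply a sixth of that. I will send the request once I have both measurements.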